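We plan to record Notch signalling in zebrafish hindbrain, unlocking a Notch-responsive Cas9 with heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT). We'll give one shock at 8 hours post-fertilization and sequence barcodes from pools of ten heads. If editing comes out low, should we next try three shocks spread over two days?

You are relying on occasional treatments to reach every cell, and whatever they miss will look negative. Small tracer injections likewise skip the earliest-born cortical neurons in mice, which then get misclassified. Your still-locked cells would make signalling seem rarer than it is.

Three spaced shocks appear barely better than one, which edits around 20% of brain barcodes, probably because each recombines few cells. Keep your early shock, at 37°C for 35 minutes, then leave embryos in 10 µM 4-OHT. At 24 hours, put each in a PCR tube with 100 µl of it and cycle sixteen times: 25 minutes at 37°C, 45 at 28.5°C. Expect about 80% editing in brain tissue (less in whole heads, which include barely edited non-neural tissue), bigger deletions and no detectable extra mortality. The evidence is limited, so check against single-shock siblings.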